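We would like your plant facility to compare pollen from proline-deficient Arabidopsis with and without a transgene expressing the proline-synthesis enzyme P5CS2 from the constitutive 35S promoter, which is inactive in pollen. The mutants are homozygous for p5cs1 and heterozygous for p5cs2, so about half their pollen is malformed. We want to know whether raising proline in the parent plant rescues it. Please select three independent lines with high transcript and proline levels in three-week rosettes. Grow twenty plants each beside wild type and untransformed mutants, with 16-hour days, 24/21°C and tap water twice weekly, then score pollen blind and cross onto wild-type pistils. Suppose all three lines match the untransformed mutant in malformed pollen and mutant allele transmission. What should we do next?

The tempting reading is that parental proline cannot rescue the pollen, which must therefore make its own. That follows only if the parent really had extra proline to offer when and where pollen was developing.

Could the experiment simply have missed a rescue? Twenty plants per line, scored blind, should readily reveal a substantial fall from half malformed, and transmission provides a separate functional test. An unlucky insertion site is also a poor explanation for three independent lines agreeing. Does the promoter's inactivity in pollen spoil things? No, that is what separates parental supply from the grain's own synthesis.

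So what shows that supply increased? The only evidence comes from three-week rosettes, whereas the scored pollen develops later, inside anthers. Must the increase persist and reach them? P5CS is feedback inhibited by proline, and proline induces its own breakdown through proline dehydrogenase, so a surplus can shrink in unstressed plants. Strongly expressed transgenes can also become silenced with age, sometimes suppressing the matching native gene, and 35S activity is weak in some anther tissues, notably the tapetum that feeds the microspores. Flowers normally hold much more proline than leaves, so even a lasting leaf increase might add little there. All three lines share the construct and could share these limitations. If floral proline never rose, I would expect exactly this match with the mutant, whether or not pollen can use parental proline.

Before concluding anything about rescue, I would measure free proline and P5CS2 transcript in these same lines during flowering, sampling leaves and developing anthers beside both controls. I consider an absent floral increase a serious risk, though far from certain. If anther proline is clearly above the untransformed mutant and at least at wild-type levels, the result supports pollen needing its own synthesis. If it is not, the lines have failed to deliver the surplus, and whether proline from surrounding tissue can rescue the pollen remains open.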